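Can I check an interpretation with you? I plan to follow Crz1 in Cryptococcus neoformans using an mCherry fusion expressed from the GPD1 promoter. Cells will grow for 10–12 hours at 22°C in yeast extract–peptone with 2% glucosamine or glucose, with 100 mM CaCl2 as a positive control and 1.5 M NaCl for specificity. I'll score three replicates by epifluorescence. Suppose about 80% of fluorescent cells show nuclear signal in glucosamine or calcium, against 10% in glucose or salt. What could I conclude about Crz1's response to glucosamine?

Let's start with what this assay borrows from budding yeast. It needs a Crz1 that moves into the nucleus when calcineurin dephosphorylates it, a fusion that remains regulated, and a nucleus we can distinguish from other bright objects. Cryptococcus has the calcineurin–Crz1 pathway, and its capsule is no obstacle to seeing an internally expressed fluorescent protein. Growth at 22°C also avoids the heat stimulus that would itself send Crz1 into the nucleus.

We might worry that the strong GPD1 promoter overloads export, or that its output changes with carbon source. To explain the result, though, expression would have to shift most cells from cytoplasmic to nuclear signal. We have only 10% nuclear in glucose, where this promoter is very active, and 80% when we add calcium. The fusion clearly has room to respond, so overexpression is an unlikely explanation.

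Next, are we really seeing nuclei? Cryptococcal Crz1 can gather in cytoplasmic puncta under stresses such as high salt, and vacuoles can collect mCherry. Those could account for a few mistaken cells, but a 70-point difference would require wholesale misidentification. A single nuclear patch matching the calcium control is persuasive, and a DNA stain would confirm it.

Finally, we are both adding glucosamine and withdrawing glucose. The salt result argues against a general osmotic response, but it doesn't address carbon limitation. That affects how we explain the response, while leaving the localisation result intact. Medium without added sugar, at matched pH, would separate the two.

We can conclude that growth on glucosamine promotes nuclear accumulation of Crz1, in about as many cells as calcium does, consistent with activation of the calcineurin pathway. Showing calcineurin dependence would take FK506 or a calcineurin mutant, and showing transcriptional activation would take a Crz1 target-gene readout.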